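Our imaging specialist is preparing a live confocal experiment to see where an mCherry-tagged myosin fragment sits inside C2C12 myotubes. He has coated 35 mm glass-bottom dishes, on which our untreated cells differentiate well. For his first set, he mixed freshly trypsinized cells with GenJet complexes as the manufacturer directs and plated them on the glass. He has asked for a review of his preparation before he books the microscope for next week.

He should prepare fresh dishes and let the cells attach and grow before they meet the reagent. Confocal imaging needs less protein than purification, but it still needs well-formed myotubes. Cells exposed to GenJet in suspension differentiate poorly, so he would probably be searching among rounded cells for a few stunted, dim tubes.

The starting point is an intact myoblast layer at roughly 95% confluence. Complexes form for 15 minutes at room temperature from 2 µg plasmid, 8 µL GenJet and 200 µL serum-free DMEM. He should replace the dish's medium with 200 µL fresh serum-free DMEM, drip in the complexes, and check that liquid covers the cells. Twenty minutes at 37°C is followed by 3.5 hours with 2 mL growth medium added. He then rinses with PBS and feeds daily with differentiation medium containing 2% horse serum and 1 µM insulin. Postponing transfection until myotubes have matured also fails.

Day 7 is a provisional booking, and a pilot dish will show whether the layer holds on his glass that long.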